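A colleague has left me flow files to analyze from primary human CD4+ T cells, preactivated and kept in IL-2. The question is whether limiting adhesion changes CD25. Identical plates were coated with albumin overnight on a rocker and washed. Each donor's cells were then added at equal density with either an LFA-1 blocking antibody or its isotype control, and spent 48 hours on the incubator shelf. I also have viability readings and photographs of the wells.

The word "rocker" made me reread the timeline. When activated CD4+ cells are agitated for days to keep them apart, their surface CD25 and ICAM-1 can decline despite added IL-2. Labs do not all see the same thing, so in that design I would check both markers against matched stationary cultures before crediting anything to lost contact.

Here, though, the rocking ended before any cells went in. Both groups stood still throughout culture, so there is no agitation effect to separate out, and the ordinary paired comparison is appropriate.

I will gate live single cells, extract median CD25 intensity and percent positive, and calculate log2(blocked intensity/isotype intensity) for each donor. Then I will report the mean log ratio with its confidence interval, treating donors as the replicates. The photographs will show whether the antibody actually reduced clustering, and the viability readings will show whether it harmed the cells. Provided those checks pass, I can report any CD25 difference as the effect of LFA-1 blockade, with no extra culture arms.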